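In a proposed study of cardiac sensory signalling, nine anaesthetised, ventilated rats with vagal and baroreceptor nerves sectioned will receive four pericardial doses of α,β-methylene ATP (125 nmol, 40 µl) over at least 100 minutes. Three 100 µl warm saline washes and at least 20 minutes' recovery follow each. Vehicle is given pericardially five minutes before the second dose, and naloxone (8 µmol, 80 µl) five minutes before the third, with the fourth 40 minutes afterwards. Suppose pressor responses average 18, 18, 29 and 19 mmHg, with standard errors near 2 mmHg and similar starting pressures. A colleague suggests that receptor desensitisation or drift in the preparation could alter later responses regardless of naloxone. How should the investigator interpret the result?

Desensitisation deserves consideration because 125 nmol in 40 µl is about 3 mM, far above the micromolar concentrations that activate and desensitise P2X receptors. If roughly 40 µl remains after each wash, three washes give about 40-fold dilution, with absorption clearing more during recovery. Inadequate recovery should shrink successive responses, yet the second matches the first at 18 mmHg and the fourth is 19 mmHg. Cumulative desensitisation is therefore small, and would tend to hide an enhancement.

Drift would have to add about 11 mmHg at the third dose and then disappear by the fourth. The other responses span only 1 mmHg across the experiment, with standard errors near 2 mmHg and similar starting pressures. Such a large, conveniently timed fluctuation is unlikely.

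Persistent naloxone could complicate the recovery measurement, since 8 µmol is roughly 3 mg and 40 minutes is only about one plasma half-life. However, washing removes unabsorbed drug, and this lipophilic compound should leave perfused epicardium within minutes, so reversal of a local effect is reasonable. Any carryover would raise the fourth response, which is already back at control level.

The investigator should conclude that naloxone reversibly enhanced the pressor response by about 11 mmHg, or 60%. This is consistent with endogenous opioids restraining the cardiac spinal afferent reflex in this preparation. The vehicle and recovery responses adequately answer the colleague's concern.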